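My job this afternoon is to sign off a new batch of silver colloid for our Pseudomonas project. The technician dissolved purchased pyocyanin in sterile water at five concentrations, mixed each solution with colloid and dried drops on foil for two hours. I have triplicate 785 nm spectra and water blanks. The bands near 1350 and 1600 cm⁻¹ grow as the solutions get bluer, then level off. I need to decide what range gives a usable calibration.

I pause at using colour as a guide, since it fails for washed bacteria dried with silver. Those cells appear to spill their contents, so pyocyanin may dominate a late exponential harvest and barely register from an older, greener one.

Here the drops hold only purchased pigment, water and colloid. Without cells there is no hidden store, and the prepared concentration is the right reference. I will plot blank-corrected band area against concentration, fit the linear portion, check replicate scatter and exclude the plateau, which probably reflects filled silver sites.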